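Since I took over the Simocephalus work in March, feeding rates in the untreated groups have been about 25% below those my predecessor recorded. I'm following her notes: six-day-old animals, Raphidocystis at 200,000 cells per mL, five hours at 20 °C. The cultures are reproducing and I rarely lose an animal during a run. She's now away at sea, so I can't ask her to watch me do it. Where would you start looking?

I'd start with the size of your animals. Six-day-olds can differ considerably with rearing conditions, and because feeding scales roughly with length squared, animals about 13% shorter would explain the whole gap. In order of likelihood, I'd check these:

1. Measure 20 animals against her records or photographs. If yours are smaller, reduce crowding, match her ration, and use third to fifth brood neonates collected within 24 hours.
2. Check the algae with a haemocytometer, since an inherited absorbance calibration can drift. Match her culture age too, because cell size and quality change as cultures get older.
3. Put one of her raw datasets through your calculation. A different control correction or averaging method will show up in minutes.
4. Look at settling and handling. Simocephalus attaches to walls and stirs the water little, so resuspend the algae consistently before sampling. Use a wide-bore pipette, and match her lighting and any fasting period.

If nothing stands out, compare your usual routine with an hour's recovery in clean medium after transfer, using five vessels each plus animal-free controls, all in darkness. Measure the water temperature itself, and ask anyone who worked beside her about unwritten habits. If her vessels were a different shape, run both kinds side by side. Deeper, narrower water can lower feeding in free-swimming cladocerans, though it may matter less for one that stays attached.

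If the gap persists but your untreated groups are consistent, document the new baseline and carry on comparing treatments with same-day controls.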